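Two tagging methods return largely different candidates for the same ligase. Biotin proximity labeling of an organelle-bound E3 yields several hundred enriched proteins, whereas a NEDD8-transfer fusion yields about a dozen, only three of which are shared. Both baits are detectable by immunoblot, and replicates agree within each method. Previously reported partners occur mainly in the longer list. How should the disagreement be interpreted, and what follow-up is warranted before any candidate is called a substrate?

Some disagreement is expected, because the methods measure different things. Biotin labeling reports the neighborhood, including adaptors and organelle bystanders, whereas NEDD8 transfer requires a lysine to contact the tethered E2, giving fewer bystanders but more false negatives. Reported partners need not be substrates, so their distribution does not show that either method is better. However, the short list could also reflect weak transfer, since a membrane-anchored fusion can be expressed yet nearly inactive.

The three shared proteins deserve priority, followed by the other NEDD8 hits, then biotin hits that rise upon ligase loss. Follow-up should proceed in this order:

1. Confirm that both baits localize correctly, and compare each with an unrelated bait on the same membrane. Check that the fusion increases total NEDD8 conjugates and tags an established substrate. If not, ensure the ligase domain is inactivated, and test the other orientation alongside short RING-free cytosolic fragments. These may label better, but can miss substrates recognized within the bilayer.
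2. Measure endogenous candidate abundance and half-life after ligase knockout, with rescue by wild-type but not catalytically dead ligase.
3. Show ligase-dependent ubiquitination by denaturing pulldown or diGly proteomics, blocking degradation for about four hours if needed. Use cells without the NEDD8 fusion, since NEDD8 leaves the same diGly remnant.
4. Test directness by reconstitution or, failing that, a binding-defective mutant.

Ligase-dependent ubiquitination plus evidence of direct recognition justifies the term substrate. Unchanged abundance does not exclude one, because ubiquitin can alter trafficking or activity instead.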